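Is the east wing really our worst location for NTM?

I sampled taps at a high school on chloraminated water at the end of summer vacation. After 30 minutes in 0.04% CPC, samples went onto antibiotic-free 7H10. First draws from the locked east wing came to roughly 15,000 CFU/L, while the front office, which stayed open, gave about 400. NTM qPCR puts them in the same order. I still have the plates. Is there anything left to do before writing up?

Identify the colonies before you call them NTM. Randomly pick at least a tenth from each sample and run MALDI-TOF with bead beating, a mycobacterial library and a known mycobacterium as a control. Follow up nonmatches with acid-fast staining or sequencing. Then multiply each sample's CFU/L by its NTM isolates divided by its isolates analyzed. Never apply the office's fraction to the wing.

A summer of standing water can build up more competitors than CPC can suppress, and your agar has no antibiotics to stop the survivors. Such plates can be over 90% other organisms, while those from cleaner taps are mostly NTM. Your gap could shrink tenfold or even reverse. The qPCR offers no reassurance, because NTM DNA can rise alongside those competitors.

Pick extra colonies if NTM prove rare, as zero out of 20 still allows about 15%. Also collect paired first-draw and flushed samples for disinfectant residual and heterotrophic counts, your better warning sign. Should the wing's adjusted count be low despite strong qPCR, report both and mark that culture compromised.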